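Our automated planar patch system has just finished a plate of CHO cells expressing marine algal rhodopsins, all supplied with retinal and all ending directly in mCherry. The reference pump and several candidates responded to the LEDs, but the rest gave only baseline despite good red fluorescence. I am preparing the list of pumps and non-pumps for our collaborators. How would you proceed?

A working rhodopsin can fluoresce yet give no current when a fluorescent protein, or even a small epitope, directly follows its C terminus. Keep your responders and list the rest as undetermined. Rerun each untagged. Because poor delivery can also hide activity, include on that plate a version with rat gastric H+/K+-ATPase β-subunit residues 1–105 replacing any N-terminal targeting peptide, and the Kir2.1 Golgi trafficking signal separating rhodopsin from mCherry. This remedy is known from essentially one pump in oocytes, so check remaining blanks by another assay, without tags.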